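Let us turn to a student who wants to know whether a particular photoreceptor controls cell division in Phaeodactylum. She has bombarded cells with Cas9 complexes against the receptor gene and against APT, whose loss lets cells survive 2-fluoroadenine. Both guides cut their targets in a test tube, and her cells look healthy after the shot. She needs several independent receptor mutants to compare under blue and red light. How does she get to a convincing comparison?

Her replication is decided when she pours the selection plates. Only some resistant colonies will also lack the receptor, so poor recovery could leave her with one line, whose quirks she might mistake for biology.

She should rest the cells for two days, then spread them all on half-salinity L1 with 10 micromolar 2-fluoroadenine and five micrograms per millilitre of adenine.

Why adenine? From the pathway diagram, you would leave it out, since these mutants have lost the enzyme that uses it. Try it on wild type and you would reject it again, since it makes them sick. Yet considerably more fresh knockouts form colonies when it is present, and unedited cells still die. We cannot yet explain this, and direct comparisons are scarce. She can check by plating equal halves of one transformation with and without adenine, alongside guide-free controls, and comparing confirmed knockouts per cell plated.

Two or more weeks later, she restreaks and genotypes both copies of each gene. Verified, independent receptor mutants then go under the lamps, beside lines lacking only APT.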